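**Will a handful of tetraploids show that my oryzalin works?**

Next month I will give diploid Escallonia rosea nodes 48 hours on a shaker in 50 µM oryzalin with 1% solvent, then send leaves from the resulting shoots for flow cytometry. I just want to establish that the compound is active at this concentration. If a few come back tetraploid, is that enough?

No. E. rosea can produce a few tetraploids and mixoploids after shaking in medium and solvent alone, so an inactive treatment could give you that very result.

Split one stock randomly between oryzalin and drug-free jars, several apiece, with identical solvent and shaker time. Allow for losses so that around 60 controls survive. Send one shoot per survivor from both groups. For each ploidy class, subtract the control percentage from the treated percentage and attach a confidence interval. Call this dose active only if it clearly beats the control.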